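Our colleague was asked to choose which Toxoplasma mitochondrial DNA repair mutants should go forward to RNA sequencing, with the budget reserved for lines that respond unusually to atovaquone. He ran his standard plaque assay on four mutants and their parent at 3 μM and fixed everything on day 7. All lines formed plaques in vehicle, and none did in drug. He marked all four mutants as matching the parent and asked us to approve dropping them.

The sequencing decision should wait, because these plates could miss the very lines he wants. Repair mutants can stay alive in atovaquone while growing too slowly to produce plaques within a week. A tolerant mutant and a largely killed parent would then receive the same score.

He should repeat the assay with a later endpoint. After 4–5 hours of invasion, he should add the drug, leave it on, and keep the main plates undisturbed until about day 12, when all five lines are fixed together. Spare plates inspected on days 5 and 7 will show whether healthy vacuoles persist. He should keep following those spares, since support for day 12 is limited to one lineage.

Separate vehicle plates need fixing at days 5–7, and an extra treated set at day 5 will reveal any fast growth. He can then rank the lines by 100 × treated plaques / vehicle plaques, counting small plaques and recording both times. Mutants that reproducibly differ from the parent at the late endpoint belong on the sequencing list.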